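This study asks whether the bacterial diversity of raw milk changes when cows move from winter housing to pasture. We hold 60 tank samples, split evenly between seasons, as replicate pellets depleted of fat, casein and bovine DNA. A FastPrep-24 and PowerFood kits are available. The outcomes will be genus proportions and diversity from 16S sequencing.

**Extraction.** All pellets will be digested before beating. Beads alone can yield ample amplicon while understating Staphylococcus, Streptococcus and diversity, which could distort the seasonal contrast.

Each pellet will receive 450 µL Solution MBL, 100 U mutanolysin and lysozyme at our chosen final concentration of 25 µg/mL. After 30 minutes at 37 °C, we will add 10 µL proteinase K (12.5 mg/mL) for 30 minutes at 55 °C, shaking at 350 rpm throughout. Ten minutes at 70 °C, beating and column purification will follow.

**Calibration.** Because extra force does not guarantee accuracy, digested whole-cell mocks containing staphylococci, streptococci, Corynebacterium and Gram-negatives will receive either 10 seconds at 4 m/s or six 30-second runs at 6.5 m/s, iced midway. The setting that best reproduces their composition will serve for both seasons.

**Analysis.** Using the fewest reliable PCR cycles, we will compare seasons by genus proportions and effective Shannon diversity, exp(−Σ p ln p), where p is each taxon's proportion. Evidence for digestion is mixed across laboratories, so we will also check replicate pellets with and without it.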